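When classifying protein domain pairs as homologs or decoys from the length and RMSD of flexible alignments, it is natural to use bent RMSD, measured after moving each fragment separately, to forgive distortions between distant relatives. However, bending also greatly lowers the RMSD of decoys, and bent RMSD separates the classes worse than rigid RMSD over the same matches. This applies to SABmark superfamily and twilight zone domains against random and sequence-similar decoys, even with Matt's penalized bends of at most 45° per junction or FlexProt limited to four bends. The evidence is qualitative, which makes the effect less certain and leaves its size open.

A possible but unproven explanation is that decoys contain locally similar fragments, which bending fits well enough to resemble homologs, although the aligners' selection of tightly fitting fragments may instead make bent RMSD low for almost any pair.

Keep the aligner's N matched residue pairs and discard its fragment transformations. Calculate RMSD from one Kabsch superposition of all matched Cα atoms in their original, unbent coordinates. With Matt, the matches from the bent alignment, before the final pass adds short segments, work for this purpose.

A score that works is RMSD − mN, where lower values favor homology. Choose m and the threshold to reject the most random decoys while keeping at least 90% of known homologs. Check the resulting classifier on held-out superfamilies with realistic decoys, and look for hinged proteins among the homologs it misses.

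Length and rigid RMSD from Matt's matches largely separate related pairs from decoys, and Matt beats FlexProt and MultiProt at almost every sensitivity. Flexible matching does not always win, though. Mustang, which does not bend structures, beats rigidly scored FlexProt and trades places with Matt depending on the sensitivity required.

The advantage of rigid scoring isn't established for multidomain chains, unrelated proteins sharing a fold, or homologs with large hinge motions. One superposition cannot fit both sides of a large hinge motion, so if such homologs are being missed, first try scoring their domains separately. Bent superpositions remain useful for examining local similarity between known relatives.

Don't assume that tighter bend limits, a bend penalty in the final score, or a bend-minimizing aligner such as Fatcat or POSA makes bent RMSD safe. They might help, but rigid scoring is the place to start there too. To separate homologous domains from decoys, let the flexible aligner choose the matches, then score them with one rigid superposition.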